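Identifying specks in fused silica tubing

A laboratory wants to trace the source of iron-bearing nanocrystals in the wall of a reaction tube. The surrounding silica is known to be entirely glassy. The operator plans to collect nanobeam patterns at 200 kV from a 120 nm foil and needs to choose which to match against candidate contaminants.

The usual approach is to index the first pattern, which can mislead when crystalline quartz overlaps a particle and adds host reflections and double diffraction. In such specimens, fading the quartz spots with the beam is worth testing.

This tube is glass, so the host produces only a diffuse halo, and extra irradiation has no spots to clear. Calibrate the camera length, select an isolated particle and record at low dose. Measure the spacings and angles in that first pattern and match them against the candidates.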